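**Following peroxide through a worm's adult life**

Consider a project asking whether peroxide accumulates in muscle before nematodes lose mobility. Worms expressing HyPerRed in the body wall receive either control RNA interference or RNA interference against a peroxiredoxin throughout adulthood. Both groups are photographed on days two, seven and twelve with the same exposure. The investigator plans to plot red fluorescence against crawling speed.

That plot requires a working sensor. Sustained redox disruption may extinguish the protein faster than ageing does, making stressed worms appear low in peroxide. The evidence is sparse, so test it directly. At every age, confirm that both groups fluoresce above sensorless worms and brighten when given peroxide. Plot only ages at which both pass, and count dark animals separately as unmeasurable. For older worms, assess oxidative damage by staining fixed muscle for 4-hydroxynonenal relative to a stable reference stain, which requires no functioning sensor.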